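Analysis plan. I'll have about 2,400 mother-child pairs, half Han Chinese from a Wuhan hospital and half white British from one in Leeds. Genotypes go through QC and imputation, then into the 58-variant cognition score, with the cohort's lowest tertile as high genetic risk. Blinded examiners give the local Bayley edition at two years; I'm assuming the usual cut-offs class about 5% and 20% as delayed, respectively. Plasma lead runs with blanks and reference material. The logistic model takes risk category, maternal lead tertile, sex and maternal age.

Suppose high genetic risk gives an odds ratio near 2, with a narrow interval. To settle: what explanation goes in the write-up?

The odds ratio reflects genetic effects only if the risk groups are otherwise comparable. Here, allele frequencies differ between Han Chinese and white British participants, so the score distributions will probably be offset, and a pooled tertile will partly sort children by city. Delay also differs fourfold between cities, which could reflect test editions and norms alone. The model includes neither site nor ancestry, and lead tertile is at best a weak proxy for them.

The possible bias is large. Suppose the score has no effect, but its lowest tertile contains 700 Leeds and 100 Wuhan children. About 18% of that group would be delayed, against about 10% of the remainder, giving an odds ratio near 2. This requires score means roughly 1.6 standard deviations apart, which is large but credible across ancestries. A smaller offset would still inflate the estimate, while the opposite offset would reverse the bias. A narrow interval offers no protection.

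By comparison, 58 variants probably explain 1% or less of the variation in toddler performance, corresponding to an odds ratio of roughly 1.1–1.4.

The likeliest explanation is therefore population stratification combined with site differences in classifying delay, and the write-up should not claim that genetic risk doubles the odds. Standardise the score within each site, fit separate models with ancestry principal components, and combine the estimates if they are compatible. The association will probably shrink substantially towards 1, and only what survives within sites supports a genetic interpretation.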